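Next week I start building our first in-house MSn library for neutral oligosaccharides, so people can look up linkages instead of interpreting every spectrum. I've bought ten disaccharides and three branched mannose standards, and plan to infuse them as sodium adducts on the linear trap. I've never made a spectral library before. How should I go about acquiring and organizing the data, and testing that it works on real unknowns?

I'd build it around disaccharide spectra, then match fragments of larger glycans against them. Infuse at 5 to 10 µM in 50% methanol with 50 µM sodium acetate. Fix isolation width (1.5), activation q (0.25) and time (30 ms), step collision energy from 20 to 40%, and average 50 scans on three separate days. Take branched standards down to their disaccharide fragments, keeping a separate reference for each cleavage order. A 1-6 linkage normally loses mainly 60 Da, but removing the 3-arm last from a 3,6-branch can make 90 lead, mimicking 1-3 or a mixture. Check this on your trap, and match by route.

Keep raw files and mzML, indexed by structure, precursor path and settings. Run one check standard every session.

Set match thresholds from your replicates, then test blind on independently characterized samples, mixtures and structures you haven't included, allowing "no match" as an answer.

Fragments from either end can share a mass, so label the reducing end with oxygen-18 water when their origin is ambiguous.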